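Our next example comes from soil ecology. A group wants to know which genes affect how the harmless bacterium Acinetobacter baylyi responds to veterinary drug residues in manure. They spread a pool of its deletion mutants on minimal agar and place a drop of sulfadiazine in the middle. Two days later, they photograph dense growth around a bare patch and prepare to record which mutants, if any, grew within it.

Sulfadiazine is a sulfonamide, and that should make you question a two-day reading. In E. coli, mutants resistant to this class can take about a week to appear, because they remain partly inhibited while the lawn grows freely. So this bare patch is inconclusive. The timing may differ in a soil organism, and you must measure it. Follow the plates for at least seven days beside parent-only controls, count colonies inside the patch daily, and score when the library's excess over the controls stops rising.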